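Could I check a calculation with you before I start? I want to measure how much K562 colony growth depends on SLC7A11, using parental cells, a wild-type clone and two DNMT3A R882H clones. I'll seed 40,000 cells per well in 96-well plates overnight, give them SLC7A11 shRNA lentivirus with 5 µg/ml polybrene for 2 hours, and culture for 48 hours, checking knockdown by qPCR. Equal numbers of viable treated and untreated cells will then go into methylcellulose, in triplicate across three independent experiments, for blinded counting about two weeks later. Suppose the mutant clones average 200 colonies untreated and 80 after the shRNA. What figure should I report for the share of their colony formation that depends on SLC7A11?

Your arithmetic gives (200 − 80)/200 = 60%, but colony counts respond to anything that stops a viable cell from dividing repeatedly. Your treated cells differ from untreated ones in polybrene, virus and hairpin expression as well as SLC7A11.

Two hours of polybrene at that dose is probably mild for K562, and plating equal viable numbers removes immediate killing. It doesn't remove lasting effects of vector load or hairpin toxicity, which can substantially reduce colonies even if SLC7A11 is irrelevant, with qPCR still showing knockdown. If a control virus gave 140 colonies, for example, the specific reduction would be 43%. The parental and wild-type cells can't supply that correction, because they receive the same targeting hairpin.

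Dependence could also be hidden. Without selection, untransduced cells still form colonies, and many methylcellulose media contain 2-mercaptoethanol, which lets cells obtain cysteine without SLC7A11.

You can report 60% fewer colonies after shRNA transduction than in untreated cells, but the SLC7A11-dependent share can't be determined from this design. Add a non-targeting hairpin at matched viral dose and polybrene for every line, measure transduction, and use thiol-free medium. Then report 1 − (targeting colonies/non-targeting colonies), confirmed with a second hairpin or an shRNA-resistant rescue.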